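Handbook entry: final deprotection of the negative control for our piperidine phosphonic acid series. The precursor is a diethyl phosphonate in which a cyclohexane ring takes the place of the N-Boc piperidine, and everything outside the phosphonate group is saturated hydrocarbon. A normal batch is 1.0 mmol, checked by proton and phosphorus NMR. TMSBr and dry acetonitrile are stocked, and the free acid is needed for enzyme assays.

Use TMSBr alone. Thiol silica and triethylamine are useful when deprotection also exposes an amine, which the released ethyl bromide can alkylate even without base or heat. This control has no amine or comparable nucleophile, so the additives would only complicate purification.

1. Dissolve the precursor in dry acetonitrile under nitrogen, because moisture destroys TMSBr.
2. Add about 8 mmol of TMSBr dropwise at 0 °C, then stir at room temperature. Cooling moderates the addition, and the excess drives cleavage of both esters.
3. Follow quenched aliquots by LC-MS or phosphorus NMR, because stopping early leaves monoethyl ester.
4. Evaporate through a cold trap in the fume hood. This removes spare reagent and ethyl bromide, which has had nothing to alkylate.
5. Stir the residue in aqueous methanol for an hour to hydrolyze the silyl esters, then concentrate and dry it.
6. Confirm that the O-ethyl signals have disappeared. Here, a species 28 mass units above the target indicates incomplete cleavage, so treat the dried material with TMSBr again.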